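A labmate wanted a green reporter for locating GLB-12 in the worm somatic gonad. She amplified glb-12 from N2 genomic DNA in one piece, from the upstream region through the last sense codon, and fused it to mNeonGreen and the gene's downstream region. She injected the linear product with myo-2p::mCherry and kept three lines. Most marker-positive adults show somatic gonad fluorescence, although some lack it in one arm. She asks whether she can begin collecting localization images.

Patchy patterns like this arise because injected DNA forms an extrachromosomal array that is sometimes lost at cell division. An animal can keep the array in its pharynx, and so show the marker, while losing it from part of the gonad.

A more serious failure occurs when a cDNA or foreign coding sequence replaces the glb-12 gene between its flanks. Somatic gonad expression needs the native introns, which synthetic ones cannot replace, so such constructs call for co-injected intron PCR fragments at 2–6 ng/µL each. Her product, however, was copied from genomic DNA through the last sense codon. Every native intron is already in place, and extra fragments would supply nothing that is missing.

She should go ahead with the lines she has. She can image at least ten animals drawn from the three lines, confirm that the pattern agrees among them, and describe localization in cells with clear expression. An occasional dark arm is reasonably read as ordinary mosaicism.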